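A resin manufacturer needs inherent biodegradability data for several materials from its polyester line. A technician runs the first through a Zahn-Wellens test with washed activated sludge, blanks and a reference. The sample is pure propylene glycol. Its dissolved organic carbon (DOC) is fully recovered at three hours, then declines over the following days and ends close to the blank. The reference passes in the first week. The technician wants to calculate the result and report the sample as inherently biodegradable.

**When can falling DOC give a false impression, and does that apply here?**

It misleads when carbon leaves solution by sticking to sludge or glass. Polymers are a particular concern, because they can pass the three-hour check and release sorbing fragments later. Such materials need oxygen uptake measured alongside DOC. This sample, however, is propylene glycol, a small, uncharged molecule that mixes freely with water. Neither it nor its simple breakdown products sorb appreciably, and aeration strips very little of it from water. The ordinary DOC reading is appropriate.

**How should the technician complete the assessment?**

1. Confirm from the records that the vessels held 50–400 mg/L test DOC and 0.2–1.0 g/L sludge solids, at 2.5–4 mg solids per mg test carbon.
2. Confirm that they were aerated at 20–25 °C in darkness or diffuse light for up to 28 days, with pH kept at 6.5–8.0 and evaporated water replaced.
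3. Take the DOC of filtered test and blank samples at three hours and at each later sampling time.
4. Calculate percentage degradation as 100 × [1 − (test DOC − blank DOC at that time)/(test DOC − blank DOC at three hours)].
5. Verify that the reference reached at least 70% removal within 14 days and that the three-hour value agrees with the dose. Both conditions are met here.
6. Plot the percentages against time and read off the final value. A gradual decline in DOC that reaches at least 70% removal supports inherent, ultimate biodegradability.

**What should the report say?**

It should give the calculated percentage, the curve, the three-hour recovery and the reference result, and conclude that the sample is inherently biodegradable under OECD 302B conditions. Final DOC near the blank puts it comfortably above the threshold, and no additional oxygen measurement is needed. The conclusion covers the glycol itself, so any polyester made from it needs its own assessment.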